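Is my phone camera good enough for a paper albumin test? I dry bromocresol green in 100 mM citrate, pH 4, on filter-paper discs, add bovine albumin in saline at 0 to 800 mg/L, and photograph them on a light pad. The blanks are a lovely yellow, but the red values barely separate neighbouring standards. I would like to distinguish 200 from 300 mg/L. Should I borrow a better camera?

Shallow curves like yours often arise when a solution recipe is moved straight onto paper. Albumin binding shifts the dye towards its blue form, lowering the red signal, and the acid is there to keep unbound dye yellow. On paper, that recipe can be too acidic. The reason is unsettled, although a rewetted disc need not have the stock buffer's pH.

Before changing cameras, make discs with 2.5 mM dye in 10 mM citrate at pH 5. Moving up that one unit can double or triple the slope. The weaker buffer matters too, because 100 mM can bend this dye's response.

Run triplicate standards at pH 4, 5 and 6 in one session, reading red after 15 minutes. Compare slopes, linear ranges and detection limits (3.3 × intercept standard deviation ÷ slope magnitude). A greenish blank is no reason to reject a condition. Watch pH 6, which may be steeper but lose linearity at your low end.

This guidance comes from one laboratory, so let your curves decide. If you later measure buffered samples, check spike recovery, as they can read falsely high.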